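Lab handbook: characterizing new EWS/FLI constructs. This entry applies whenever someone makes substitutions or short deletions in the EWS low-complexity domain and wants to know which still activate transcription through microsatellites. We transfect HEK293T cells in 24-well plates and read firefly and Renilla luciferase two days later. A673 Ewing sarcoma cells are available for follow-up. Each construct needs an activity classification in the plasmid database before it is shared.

A mutant's apparent activity can depend on the DNA surrounding the repeat. It may be nearly dead on an isolated microsatellite, equal wild type on the native promoter, and be only partly functional at endogenous genes. Never enter "inactive" from the isolated repeat alone.

1. Clone about 1.6 kb of native NR0B1 promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. This detects residual activity.

2. Clone the same repeat allele before a basal promoter. This asks whether the repeat is sufficient.

3. Make repeat-free versions of both, because activation of a native promoter need not come through its repeat.

4. Run every mutant on both designs from the start, since following up only isolated-repeat hits loses context-dependent mutants. Include wild type, empty vector and an EWS-domain deletion. Confirm comparable protein levels so that poor expression is not mistaken for lost function.

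5. Calculate F as firefly/Renilla divided by that reporter's ratio with empty expression vector. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Do not average the reporters, because that hides disagreement.

6. Set the inactive range from replicate variation in the deletion control. Enter "active" for success on both designs, "context-dependent" for one, and "inactive in these assays" for neither. Credit the microsatellite only if removing it lowers induction.

7. Deplete endogenous EWS/FLI in A673 cells and rescue with representatives of every class, including negatives. Use RNA sequencing, because a mutant can restore some targets and miss others. Compare the fraction rescued and the size and direction of changes with wild-type rescue, which is itself incomplete.

8. Test colony formation separately, since partial transcriptional rescue does not guarantee transformation.

The evidence behind this practice is narrow. The discrepancy's frequency is unknown, and compensation by neighboring factors is an unproven explanation. Steps 4 and 7 show whether it applies to your constructs.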